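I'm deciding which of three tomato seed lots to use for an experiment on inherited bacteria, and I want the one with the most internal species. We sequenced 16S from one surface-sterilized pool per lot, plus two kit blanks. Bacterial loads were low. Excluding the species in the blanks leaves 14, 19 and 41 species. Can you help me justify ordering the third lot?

Your reads come from seed DNA mixed with reagent DNA. A few reagent species may reach every PCR, but most average a copy or less and enter haphazardly. Many will miss both blanks, and they show up most readily where seed bacteria are scarce. Your apparently richest lot could be the emptiest.

Recount before ordering:

1. Amplify separate aliquots of each blank and verify that they share a dominant contaminant.
2. Restore the excluded species, remove clusters under about 50 reads, and identify each blank's five leading contaminants.
3. Within each lot, set C to the abundance of whichever leader is highest there.
4. Count species above C. Separately tally as likely those between 0.2 × C and C that no blank contains. Ignore the remainder.
5. If no consistent leader exists, count only species reproduced across replicate PCRs and unexplained by controls.

Check the provisional 0.2 against a diluted mock community. These counts miss rare residents and cannot exclude leftover surface DNA. If the third lot's advantage disappears, these data give no reason to prefer it.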